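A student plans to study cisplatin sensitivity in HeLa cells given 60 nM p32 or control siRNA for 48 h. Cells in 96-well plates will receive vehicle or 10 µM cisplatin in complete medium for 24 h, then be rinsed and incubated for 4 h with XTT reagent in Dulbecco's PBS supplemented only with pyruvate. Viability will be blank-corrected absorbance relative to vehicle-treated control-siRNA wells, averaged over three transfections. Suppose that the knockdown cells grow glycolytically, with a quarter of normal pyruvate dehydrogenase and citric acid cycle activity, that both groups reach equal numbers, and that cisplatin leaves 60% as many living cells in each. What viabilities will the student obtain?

If absorbance simply followed living cell number, both groups would read 100% with vehicle and 60% with cisplatin. However, XTT reduction depends on the supply of NADH and NADPH, so that prediction requires both kinds of cell to generate reducing power equally well during the assay.

In complete medium, the knockdown cells compensate through glycolysis, which lets them reach normal numbers. The rinse and four hours in glucose-free PBS remove that option. Pyruvate enters downstream of glycolysis and yields NADH mainly through pyruvate dehydrogenase and the citric acid cycle, the very steps running at a quarter of normal activity. Converting it to lactate actually consumes NADH. Glycogen and internal amino acids may provide some reducing power, but they are unlikely to close a fourfold gap for four hours. Each knockdown cell should therefore give roughly a quarter of the control signal, or somewhat more if reserves contribute or those enzymes have spare capacity.

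Cisplatin might also alter XTT conversion per surviving cell differently in the two groups. Nothing given suggests such an interaction, so the reasonable working assumption is that it multiplies each signal by 0.6.

The student should thus obtain about 100% for control siRNA with vehicle and 60% with cisplatin, but roughly 25% for p32 siRNA with vehicle and 15% with cisplatin. The knockdown will appear to kill cells by itself and to leave fewer survivors after cisplatin, although true cell numbers are identical between the groups. Normalizing each group to its own vehicle wells should recover about 60% in both. Running XTT in glucose-containing medium would reduce the baseline artefact, and a direct count of living cells would confirm that cisplatin sensitivity is unchanged.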